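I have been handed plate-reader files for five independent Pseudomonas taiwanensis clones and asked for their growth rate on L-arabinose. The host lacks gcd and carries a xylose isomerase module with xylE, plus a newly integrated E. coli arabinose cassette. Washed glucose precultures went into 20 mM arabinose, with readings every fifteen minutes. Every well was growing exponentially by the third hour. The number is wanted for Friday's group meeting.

First I need to know whether these curves describe the strain we built. That becomes doubtful when a transplanted pathway gives long, uneven lags. A component such as E. coli araE can hinder growth in this background even in single copy, and the eventual growth may come from mutants that have disabled it. I would then have to retest and sequence isolates.

Here every well was growing by hour three. Rare mutants could not have taken over so soon, so I can do the ordinary fit.

I will subtract the medium blank, plot ln(OD) against hours, and fit the straight stretch within the reader's linear range. The slope is the specific growth rate, and ln(2) divided by that slope is the doubling time. I will average replicate wells within each clone, then report the mean and standard deviation across the five clones, listing lag separately.

Labs have had mixed results with these cassettes, so I will check takeoff times again if we change hosts. These data are ready to fit.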